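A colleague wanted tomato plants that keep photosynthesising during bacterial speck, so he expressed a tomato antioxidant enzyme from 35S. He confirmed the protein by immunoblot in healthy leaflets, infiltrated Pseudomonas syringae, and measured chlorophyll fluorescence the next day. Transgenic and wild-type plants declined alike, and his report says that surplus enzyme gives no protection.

Matching declines arise either when surplus enzyme does nothing or when the surplus has gone. Within a day of infiltration, 35S output can fall, hold or rise, and native gene induction can erase a transcript lead. Labs differ for unknown reasons, so he must check his tomatoes. He should measure total enzyme transcript and protein in the infiltrated leaflets when he reads fluorescence, using infection-stable references, then divide infected transgenic by infected wild-type levels. His conclusion requires a protein ratio clearly above one.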